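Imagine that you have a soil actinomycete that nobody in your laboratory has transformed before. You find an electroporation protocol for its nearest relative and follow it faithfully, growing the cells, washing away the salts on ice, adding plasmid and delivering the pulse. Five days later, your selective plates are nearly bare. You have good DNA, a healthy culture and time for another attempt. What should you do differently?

Choose the wash temperature that keeps your cells dispersed. For a clump-prone organism, begin with room-temperature water and glycerol, and save the ice for the final suspension. We all learn that colder is safer, yet cold can make one species aggregate even when its cousin stays smooth. Aggregation probably hides cells from the plasmid and makes the pulse uneven. That explanation is unproven and the evidence is narrow, so try both temperatures on halves of one culture, look through the microscope, and count transformants. Strains that disperse and transform well when cold can stay cold.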